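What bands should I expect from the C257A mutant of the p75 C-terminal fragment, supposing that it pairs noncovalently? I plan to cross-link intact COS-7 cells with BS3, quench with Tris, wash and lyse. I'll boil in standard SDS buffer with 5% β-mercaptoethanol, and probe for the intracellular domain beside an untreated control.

Best answer: Stray cross-linking after lysis needn't worry you, since you quench and wash first. You are trying to keep a dimer through sample preparation, which can force a compromise if whatever disperses clumped protein also cuts the link. The wild-type fragment has that problem. Omitting reductant can smear it and hide monomer, probably in aggregates, while full reduction breaks its Cys257 disulfide, so it is run with 1% β-mercaptoethanol.

That conflict requires a reducible link, and yours has none. Cys257 is gone, and BS3 makes amide bonds that withstand reductant. Expect monomer near 25–30 kDa in both lanes, plus a band near 50 kDa with BS3 if it captures the pairs. Go ahead with your 5% buffer.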